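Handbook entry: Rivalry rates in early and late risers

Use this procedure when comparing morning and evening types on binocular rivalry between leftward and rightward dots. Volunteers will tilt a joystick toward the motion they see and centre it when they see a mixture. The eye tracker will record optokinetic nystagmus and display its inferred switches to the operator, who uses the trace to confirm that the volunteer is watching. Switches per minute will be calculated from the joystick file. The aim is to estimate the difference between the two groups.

The standard group comparison applies. Detector calibration matters when rates are taken from eye movements, because at least one detector credits slow switchers with too many switches and fast switchers with too few, despite a high correlation with reference counts. Here every counted event comes from the joystick, so that bias has no route into the result.

1. Give both groups identical instructions and practice. People need a common understanding of when to centre the stick, since their responses are the measurement.

2. Keep the display and run length the same, and balance session times across groups. Otherwise, testing conditions could be mistaken for a group effect.

3. Watch the eye trace for closed eyes or looking away, and apply exclusion rules fixed beforehand. Base these on viewing behaviour, leaving the inferred switch count aside, so that the detector does not decide who stays in the sample.

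4. Count a switch whenever the joystick passes from one exclusive direction to the other, and place it midway through any centred period. Left, centre and left again is not a switch, because the same percept has returned.

5. Divide each volunteer's count by their usable viewing minutes. This makes people comparable when some runs have been excluded.

6. Plot the individual rates and compare the groups with the planned test, such as Welch's t-test if the distributions suit it. Use one value per volunteer, because runs from the same person are not independent.

7. State in the methods that the rates are based on manual reports and that eye tracking served only to monitor viewing. Readers can then see what was measured.

No replay session is needed to calibrate the detector for this design. Report the joystick difference and its confidence interval as they stand.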